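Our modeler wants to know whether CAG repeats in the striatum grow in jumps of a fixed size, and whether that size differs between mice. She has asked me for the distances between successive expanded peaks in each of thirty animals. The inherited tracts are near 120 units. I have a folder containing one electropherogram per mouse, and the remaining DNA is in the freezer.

Every distance I send her depends on two peaks being real. One chance bump between them would turn a long jump into two short ones. Such bumps can arise even from thousands of input genomes, perhaps because only a small minority start amplifying, so her model could mistake differences between tubes for differences between mice. A regular spacing in the pooled cohort would not vouch for any particular peak.

So the DNA comes out of the freezer first. This variability is only sparsely documented, and I will gauge ours with eight reactions apiece on a few samples. Then all thirty mice get at least four independent amplifications. Should position scatter by 1.5 repeats, a standard error of 0.5 would require (1.5/0.5)² = 9.

Next I will fit Gaussians to the area-normalized envelopes and line up the components within each mouse. Spacings will come only from peaks that recur and remain visible in the averaged trace. She will receive standard deviations and detection counts with them, and a warning wherever a doubtful peak lies between two reliable ones. If little recurs, she should model the averaged distributions.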